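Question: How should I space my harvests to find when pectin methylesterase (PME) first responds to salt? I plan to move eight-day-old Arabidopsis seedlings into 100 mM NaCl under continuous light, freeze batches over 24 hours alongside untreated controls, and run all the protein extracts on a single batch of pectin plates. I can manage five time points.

Best answer: Your samples will have different chemical histories, but all will be read in one medium. An enzyme whose speed follows its current surroundings keeps no record of earlier ones, so that reading mostly tracks how much enzyme there is.

Here the plate's ions replace the wall's at every harvest. Expect the treated and control curves to overlap, falsely suggesting that nothing starts within a day. Salt appears to speed up existing PME while leaving its amount alone.

Spend the harvests on walls, at perhaps 0, 1, 3, 6 and 24 hours. Make hot-water extracts of alcohol-insoluble residue, spot 5 µg sugar, and probe for de-esterified pectin with 2F4. Keep the one-hour sample, since the signal can rise that early. Direct activation needs no time course: make three independent extracts in 500 mM KCl instead of NaCl, and split each between gels with and without 100 mM added NaCl.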